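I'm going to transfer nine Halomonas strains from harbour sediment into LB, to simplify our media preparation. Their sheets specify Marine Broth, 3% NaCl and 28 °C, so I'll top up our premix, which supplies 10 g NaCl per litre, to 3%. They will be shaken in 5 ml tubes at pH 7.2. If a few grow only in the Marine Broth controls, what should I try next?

Start with the setting that you think you have kept the same. A recommended concentration describes an organism in a particular recipe, and the need can shift when the recipe does. Because the number matches, it tends to be the last thing anyone questions.

Your 3% belongs to Marine Broth. Clear LB tubes would tempt you to hunt for a lost marine mineral, and to keep special media for strains that could do without them.

Halomonas often needs more NaCl in LB, so those tubes wouldn't demonstrate a nutrient deficiency. The mechanism is unknown, although losing the other sea salts lowers total salinity and may contribute. Raise NaCl alone to 8%, which rescues roughly three in four such failures. With your premix, that means adding 70 g per litre, and I would make it the starting medium for all nine. The fallback is 2%, or 10 g added. Give frozen inocula 14 days, and passage each rescued strain again in the same medium. Turn to magnesium, pH or nutrients only after 8%, 3% and 2% have all failed.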